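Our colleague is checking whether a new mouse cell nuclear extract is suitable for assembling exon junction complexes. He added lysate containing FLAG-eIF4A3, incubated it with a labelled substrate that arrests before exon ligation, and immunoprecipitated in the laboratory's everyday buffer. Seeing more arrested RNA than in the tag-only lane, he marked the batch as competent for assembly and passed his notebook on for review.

Reading a mild-buffer eIF4A3 pulldown as assembly is common, but it also counts protein that has merely been recruited to splicing complexes. An extract unable to finish deposition could pass this check.

He should repeat it with eIF4A3 and Y14 as separate baits, both present during splicing, and include a normally splicing substrate. Each reaction should be divided, with one portion kept in 1% Empigen BB from binding through the last wash. Crosslinking is unnecessary. MAGOH–Y14 holds deposited eIF4A3 closed so securely that even Y14, an indirect binder, keeps its RNA in this detergent. Loosely recruited eIF4A3 lets go.

He also needs an arrested substrate with a first exon of about 15 nucleotides, too short for deposition. Its eIF4A3 signal should vanish in Empigen. The batch passes if that happens while both baits retain spliced and arrested RNAs with full first exons.

Because these expectations rest on qualitative work in human extracts, he should run a human extract alongside and compare background-corrected recovery, relative to input, in both buffers.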